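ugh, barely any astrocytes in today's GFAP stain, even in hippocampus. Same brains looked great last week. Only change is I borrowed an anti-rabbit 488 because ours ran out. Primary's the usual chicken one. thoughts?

It's the secondary. Anti-rabbit won't recognize a chicken primary, so you need an anti-chicken IgY 488. The few astrocytes you can see are probably weak cross-reactivity or autofluorescence.

You can very likely rescue today's sections, since the primary should still be bound. If they're mounted, soak the coverslips off in PBS without sliding them. Wash three times for 10 minutes, then add goat or donkey anti-chicken at your usual dilution (typically 1:500) in blocking buffer for 1 to 2 hours at room temperature. Wash and remount. There's no need to strip the anti-rabbit.

Try one section first and image the hippocampus with last week's settings. If it's still faint, repeat the primary overnight at 4°C and reapply the secondary. Use fresh sections if these dried out or you're comparing intensity with last week's batch.

If nobody has anti-chicken 488, any other fluorophore in a free channel will do. Otherwise, keep the sections dark at 4°C in PBS with 0.02% azide while you order some, or borrow a rabbit anti-GFAP to pair with the secondary you have.

If you also had a rabbit primary on these sections, the borrowed secondary will have labeled that in green, so put GFAP in another color, such as 647.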